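A hasty reader takes three negative tests to mean that a yeast ignores its neighbour's toxin. Yet clearing, staining and colony counts all register only death or inhibition, so together they miss cells that respond by elongating.

Similarly, several reconstructions of an ancient protein can agree on when a mutation arose. If all use one sparse sequence collection, all can mistake later, separate gains for one early event. In both cases, one weakness runs through every confirmation.

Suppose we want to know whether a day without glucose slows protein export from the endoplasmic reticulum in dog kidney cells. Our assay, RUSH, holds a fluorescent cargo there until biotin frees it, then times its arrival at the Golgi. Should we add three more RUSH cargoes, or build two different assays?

All four cargoes would depend on biotin entering and unhooking them, much as the reconstructions depend on one collection. Like the yeast tests, they would also share a blind spot, being unable to distinguish late release from slow travel. If treatment hampers release, all four will exaggerate any export defect.

For these cells that is only a suspicion. In a human epithelial line, however, RUSH can stay delayed after prolonged starvation while other assays return to normal, for reasons still unknown.

Build the two assays. Use a self-aggregating FKBP cargo, freed by 50 µM of its ligand SLF, and a tagged native protein, such as ERGIC-53, that needs no release. Run both beside RUSH in fed cells and after 2 and 24 hours without glucose, and claim general slowing only where all three agree.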